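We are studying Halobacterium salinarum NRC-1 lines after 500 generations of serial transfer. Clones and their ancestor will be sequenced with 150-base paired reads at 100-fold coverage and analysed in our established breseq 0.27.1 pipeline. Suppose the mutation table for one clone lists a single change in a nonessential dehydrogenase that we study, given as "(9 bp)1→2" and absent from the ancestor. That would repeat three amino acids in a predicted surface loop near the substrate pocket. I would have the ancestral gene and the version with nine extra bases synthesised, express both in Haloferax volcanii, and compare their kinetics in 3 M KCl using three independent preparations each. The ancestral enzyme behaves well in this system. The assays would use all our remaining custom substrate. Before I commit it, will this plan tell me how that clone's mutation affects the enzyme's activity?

The enzyme comparison is well suited to the two sequences you intend to order. Haloferax and 3 M KCl provide the salt a haloarchaeal protein needs, the ancestral enzyme already behaves well, and independent preparations will show how much activity varies with purification. At 100-fold coverage, with the change absent from the ancestor, random sequencing error is also unlikely. Something has probably happened at this site.

Are nine extra bases the whole of it? The notation says that a nine-base stretch now occurs twice, and a simple tandem duplication would indeed add three residues. But NRC-1 carries many active insertion sequences, which are a major source of its mutations. Many such elements duplicate a target of about this length when they insert, leaving one copy on each side. The element itself is longer than your reads and may match several places in the genome, so its reconstruction depends on how the pipeline handles repeats and how the reference is annotated. Individual reads running through both copies into unique sequence on either side would establish a simple duplication. Your reads are long enough to do that, but so far you have only the summary entry.

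If an element lies between the copies, the clone has hundreds of extra bases or more interrupting the gene, and probably makes no functional enzyme. Since the gene is nonessential, such a clone could easily persist. Your synthetic version would then encode a protein that never existed in the experiment. A surface loop might well tolerate three more residues, so you could obtain clean, nearly normal kinetics for what is really a knockout. Nothing in the assays would reveal the mistake, and the substrate would be gone.

The entry may be exactly right, but in this organism I would not stake the last substrate on it. Before ordering the variant, amplify across the site from clone and ancestor and sequence the products. If the clone has just nine extra bases, proceed as planned. If it carries an element, keep your substrate.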